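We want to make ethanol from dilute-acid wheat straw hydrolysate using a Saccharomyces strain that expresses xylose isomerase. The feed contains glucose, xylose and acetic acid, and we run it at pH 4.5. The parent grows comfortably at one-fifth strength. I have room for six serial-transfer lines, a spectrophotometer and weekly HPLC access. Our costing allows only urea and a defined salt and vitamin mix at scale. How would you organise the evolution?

Evolve most of your lines with yeast extract, then use the inexpensive recipe to choose among the resulting isolates. Yeast in such feeds tends to take hexoses first, acetate next and xylose last. A poorly nourished culture can stop short of that final stage at every transfer, gaining tolerance with no selection for xylose use. Richer cultures can get there, and some of their descendants will also do so on urea.

1. Supplement four lines with 10 g/L yeast extract. Give the other two 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements. That split is a judgement call.
2. Begin at 20% hydrolysate. Add 20 g/L xylose while below 30%, and 10 g/L from there to 50%. Include 50 mM potassium hydrogen phthalate, because pH climbs as acetate disappears.
3. Inoculate each passage at OD600 0.1 or less, particularly in the first weeks. A large inoculum can ride out inhibitors without adapting.
4. Transfer as growth flattens, using your HPLC time to confirm that xylose is gone. If a line keeps stopping low with xylose left, branch it into yeast extract.
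5. Strengthen the feed whenever lag and final density cease improving, aiming for about 90%.
6. Test isolates from all six lines in concentrated hydrolysate with your production nutrients. Rank on residual xylose and final biomass ahead of lag, and expect some extract-evolved isolates to grow badly here.

Growth on xylose in clean medium does not show that a clone will use it in hydrolysate. Retest tolerance if you add a product pathway, and test separately before dropping the vitamins.

This advice rests on narrow experience with a different feedstock, and nitrogen is not established as the cause, since inoculum density and oxygen may contribute. If your urea lines already clear the xylose, you may not need enrichment.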